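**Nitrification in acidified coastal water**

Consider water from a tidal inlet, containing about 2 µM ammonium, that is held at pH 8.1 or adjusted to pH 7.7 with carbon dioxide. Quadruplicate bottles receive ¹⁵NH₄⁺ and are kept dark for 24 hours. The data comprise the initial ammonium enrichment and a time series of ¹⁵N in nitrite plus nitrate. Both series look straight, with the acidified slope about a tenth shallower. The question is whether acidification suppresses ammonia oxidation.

The customary calculation divides each slope by ammonium's initial ¹⁵N fraction, overlooking the unlabeled ammonium that plankton continually regenerate. If the fraction halves exponentially, the rate comes out roughly a quarter too low while the plot still looks straight. Unequal dilution can thus create a 10% difference that every replicate reproduces.

Either measure the fraction throughout and divide by its time average, or obtain an estimate that is independent of it. For the latter, prepare paired bottles at each pH, one with ¹⁵NH₄⁺ and unlabeled nitrite, the other with matching amounts of ¹⁵NO₂⁻ and unlabeled ammonium. Measure the concentrations and labeling of nitrite and nitrate at four times, starting at zero. In the nitrite-labeled bottles, let f be nitrite's mean ¹⁵N fraction during an interval Δt:

Nitrite oxidation = Δ[¹⁵NO₃⁻]/(f × Δt).

Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.

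These equations assume no other nitrite sources or sinks, so verify that nitrate gains the label nitrite loses. Conclude that acidification suppresses oxidation only if the corrected or independent rates also fall.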